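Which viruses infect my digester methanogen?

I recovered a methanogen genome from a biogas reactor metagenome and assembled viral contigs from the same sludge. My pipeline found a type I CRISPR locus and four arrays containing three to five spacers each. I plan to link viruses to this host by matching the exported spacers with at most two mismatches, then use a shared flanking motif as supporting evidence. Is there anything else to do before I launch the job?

Compare the spacers with each other first. When an array has few repeats, the finder can call the repeat too short and attach the leftover bases to every spacer. Each such base adds about 0.75 mismatches to a real target, so just four would usually push a perfect match past your cutoff. At the 5′ end, they also cover the position of the protospacer adjacent motif (PAM), which then disappears from your flanks. All four arrays can share the error.

1. Pull out the arrays with their neighboring DNA and sort them by repeat family. Set their direction from transcript data or a characterized related repeat, as the pipeline's guess may be backwards.

2. Within each family, line up the unique spacers flush left, then flush right. Record the frequency of the commonest base in each column. Several nearly invariant columns in a row at an edge point to repeat sequence, and the boundary belongs where that agreement collapses. Leave a lone conserved base, which could reflect chance or acquisition bias.

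3. Transfer the shared block to the adjoining repeat, extending the outermost copy equally even if it diverges. Check that the internal repeats match each other and any characterized relative. If the ends already vary and the repeat is full length, change nothing.

4. If arrays lie close together, align the intervening DNA and look for decayed repeats with overlooked spacers.

5. Now search the viral contigs, excluding CRISPR arrays. Extend hits over the whole spacer before applying your cutoff. Take about ten bases from both sides on the spacer-matching strand, remove redundant hits, and plot each flank.

A credible motif touches the protospacer's 5′ end and has support from several spacers. Mismatches piled at one end suggest a boundary is still wrong, while a 3′ motif suggests reversed orientation. Confirming the PAM takes an interference assay.

There is little evidence on how often this error occurs, but step 2 checks your own data in minutes.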